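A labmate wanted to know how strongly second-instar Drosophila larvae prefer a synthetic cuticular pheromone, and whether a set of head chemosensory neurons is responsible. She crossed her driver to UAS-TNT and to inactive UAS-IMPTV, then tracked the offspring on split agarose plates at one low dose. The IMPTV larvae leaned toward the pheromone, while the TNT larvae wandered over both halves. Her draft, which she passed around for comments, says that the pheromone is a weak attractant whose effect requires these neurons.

The word "weak" is unsupported, because every larva she tested expressed a form of the toxin. Even the inactive form can impair attraction, giving a response above that of silenced animals but below normal. Why this happens is unsettled, and it does not happen in every assay. For now, she should label her value as attraction in IMPTV-expressing larvae and state that the unmeasured normal response may be higher.

The essential repair is a non-expressing group, carrying UAS-TNT with the driver's empty landing site. She should first use it to test a range of doses, since attraction can peak at low amounts and huge amounts can make neutral substances appealing. At the selected dose, she should run it side by side with both toxin genotypes in matched backgrounds, including driver-only larvae as a check on GAL4.

Each plate is one replicate, scored as (pheromone time − control time)/total time. The non-expressing mean, B, is her measure of normal attraction. With I for inactive and T for active toxin, she should put Tukey confidence intervals on all three differences. B − T is everything lost, B − I is what is lost without synaptobrevin cleavage, and I − T is what synaptic block adds, provided expression is comparable.

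She can credit the deficit to silencing if B and I both exceed T and their difference is small and precisely estimated. Merely failing to reach significance does not show that. An intermediate I means that silencing contributes but part of the deficit may be nonspecific. Similarly low I and T would leave silencing unproven as the cause.

A low I also calls for testing driverless UAS-IMPTV larvae, in which a deficit would implicate the insertion, leakiness or background. A second silencer would strengthen her claim about the neurons. She should measure B − I again whenever she changes driver, stimulus or dose.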